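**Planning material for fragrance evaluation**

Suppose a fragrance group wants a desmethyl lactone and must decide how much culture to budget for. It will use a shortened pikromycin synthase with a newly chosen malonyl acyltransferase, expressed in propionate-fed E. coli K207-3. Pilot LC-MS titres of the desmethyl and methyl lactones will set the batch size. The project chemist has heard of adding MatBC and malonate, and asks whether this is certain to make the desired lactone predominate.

Success is not certain with a new domain, since the effect is established for just one acyltransferase at two positions in this synthase. It is nevertheless the first thing to try. On propionate alone, limited malonyl-CoA can leave a usable hybrid making mainly methyl lactone. Malonate import and activation can shift that balance over a hundredfold.

The group should integrate Rhizobium trifolii matC and matB under lacUV5, downstream of ompW. Pilot cultures are induced at 18 °C with 0.1 mM IPTG and fed 20 mM propionate, in triplicate with and without 20 mM neutral disodium malonate. Both lactones are quantified after six days.

If desired titre and ratio improve, malonate belongs in the production medium. A fall in methyl lactone alone calls for examining growth and methylmalonyl-CoA supply. If nothing changes, the group should measure malonyl-CoA, investigating the enzyme if it rose and adjusting MatBC expression or dose otherwise.

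A sensible provisional budget allows about a litre per milligram before purification losses. The final volume should come from the supplemented pilot's titre.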